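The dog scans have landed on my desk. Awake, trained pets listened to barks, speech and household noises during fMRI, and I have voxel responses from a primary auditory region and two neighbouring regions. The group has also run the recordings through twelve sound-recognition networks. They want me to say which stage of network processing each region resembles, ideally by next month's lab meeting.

A quick answer would attach a narrow bootstrap interval to a layer that might move substantially under another metric. Resampling dogs never tests that. Regression can discard features that dog cortex lacks, whereas representational similarity analysis (RSA) keeps every unit in the comparison. I have no grounds to call either correct, so I need both.

First, I'll fit cross-validated ridge models from each layer's time-averaged activations to each voxel. The score is the squared held-out correlation divided by the product of the measured and predicted responses' reliabilities. For each dog and region, I'll take the median best layer across voxels.

For RSA, I'll calculate one minus the Pearson correlation between patterns for every sound pair, in each layer and each dog's region. I'll pick the layer with the highest Spearman correlation to the region's dissimilarities and score it on held-out sounds. Correlating each dog's dissimilarities with the others' average gives a ceiling.

I'll retain only networks that outpredict a spectrotemporal filterbank, convert winners to (index − 1)/(number of layers − 1), and average over dogs.

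Then comes the decisive comparison. Across network-region pairs, I'll correlate regression depths with RSA depths, and correlate each metric's depths between independent halves of the dogs. If the halves disagree, I have noise. If they agree well and the metrics agree much less, I have metric dependence, and recruiting more pets probably won't cure it. The evidence for this gap comes from limited human fMRI, so I must measure it here.

Under each metric, I'll test regional depth differences with paired signed-rank tests across networks, and check that permuting weights within layers abolishes the ordering.

My slide will show two panels of primary against non-primary depth, with one point per network. Disputed layers get labelled by metric. The headline will be whatever survives both, possibly just an ordering, and even that won't establish shared computation.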